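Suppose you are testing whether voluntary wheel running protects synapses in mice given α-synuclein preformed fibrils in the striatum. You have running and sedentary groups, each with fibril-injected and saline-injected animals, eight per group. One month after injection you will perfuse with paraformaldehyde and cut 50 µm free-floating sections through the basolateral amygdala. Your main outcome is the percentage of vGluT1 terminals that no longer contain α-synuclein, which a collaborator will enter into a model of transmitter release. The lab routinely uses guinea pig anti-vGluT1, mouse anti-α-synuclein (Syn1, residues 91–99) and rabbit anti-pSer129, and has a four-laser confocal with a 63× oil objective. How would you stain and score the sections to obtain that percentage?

The number going into the release model is the fraction of vGluT1 terminals lacking α-synuclein. The obvious approach is to outline terminals and count those without Syn1 signal, which assumes that Syn1 sees the protein in whatever form it takes.

That is reasonable for the soluble protein in saline animals. After fibril injection, however, some endogenous protein should be recruited into aggregates, and residues 91–99 lie at the edge of the packed fibril core, partly within it. In fixed tissue, that epitope may be inaccessible. A terminal holding aggregated protein could therefore look empty, and an effect of running on aggregation could be misread as an effect on depletion. Serine 129 lies on the flexible tail, so the pSer129 antibody should reveal many such terminals.

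The three host species allow simultaneous staining, and the confocal has enough channels. Endogenous mouse immunoglobulin should be manageable after perfusion and blocking. Antibody penetration could create false negatives in 50 µm sections, but sampling a fixed shallow depth limits that. The 63× objective is adequate for bouton-level scoring, though neighbouring structures will occasionally overlap. Some terminals normally have little α-synuclein, so loss has to be judged against the matching saline group. Harsh retrieval could expose the epitope, but might damage vGluT1 staining or remove soluble protein.

I would triple-stain for vGluT1, Syn1 and pSer129, segment terminals in three dimensions using vGluT1 alone, and score them blind with fixed thresholds. Only terminals negative for both synuclein antibodies would count as lacking detectable protein, with the mouse as the statistical unit. Terminals positive for pSer129 but negative for Syn1 would go to the collaborator as a separate aggregate-bearing class. My one check would be to stain adjacent sections with a phosphorylation-independent C-terminal antibody in place of Syn1, to see whether unphosphorylated aggregates inflate the double-negative count. I am fairly confident that Syn1 alone would overstate loss, although the size of that error is unknown and even the corrected percentage remains an upper estimate.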